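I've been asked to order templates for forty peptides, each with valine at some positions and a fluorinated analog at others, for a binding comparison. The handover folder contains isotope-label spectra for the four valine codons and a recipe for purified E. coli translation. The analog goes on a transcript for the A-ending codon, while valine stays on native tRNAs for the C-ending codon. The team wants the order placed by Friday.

All forty designs depend on that transcript holding its codon, and I can't assume it will against stronger native tRNAs. Any invasion would put valine at analog sites and blur the binding comparison. Hyperaccurate ribosomes should reject the G:A wobble mismatch here, but they aren't a general cure, since C:A still passes. I'll use them with every valine tRNA transcribed. Before ordering, I'll compete equal amounts carrying different valine isotopologues and calculate corrected peak over total for each codon. Valine doesn't always split cleanly, so I'll choose clear winners and retest with the analog.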